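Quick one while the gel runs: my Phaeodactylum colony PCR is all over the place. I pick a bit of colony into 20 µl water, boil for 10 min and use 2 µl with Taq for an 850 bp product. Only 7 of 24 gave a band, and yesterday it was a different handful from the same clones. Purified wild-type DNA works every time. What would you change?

My best bet is that you're adding too much crude material. Colonies bring salt, polysaccharide and agar with them, and the amount varies with every pick. Since the positives change between days and purified DNA works, I'd fix the template prep first and not discard any clones yet.

1. Use less and dilute it. Take a barely visible speck of fresh growth, avoiding the agar, so the suspension is only faintly coloured. After heating, spin for 2 minutes, dilute the supernatant 1:5 and use 1 µl per 25 µl reaction.

2. Improve the lysis, because boiling in water releases DNA unevenly. Use 20 µl of 1% Triton X-100 in 10 mM Tris pH 8 with 0.1 mM EDTA. Vortex, freeze and thaw once, then heat at 95 °C for 10 minutes before spinning and diluting.

3. Give the PCR more margin. Run 35 cycles with a one-minute extension and add BSA to about 0.4 mg/ml to mop up inhibitors. If it's still patchy, try a polymerase made for crude samples, such as Phire Plant Direct.

To tell these apart in one run, take four of today's failed lysates and test each neat, at 1:10, and neat with about 1 ng of your wild-type DNA spiked in. Include that DNA alone and a water control. If dilution rescues the band or the spiked reaction fails, you have inhibition. If only the spiked reaction works, too little DNA is being released, so concentrate on lysis.

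For stubborn clones, grow 1 to 2 ml of culture for about a week, pellet it, rinse off the medium and do a quick DNA extraction. Patch each colony onto a numbered plate as you pick so you always have fresh material. If you're screening for edits, also run an unrelated locus on any persistent negatives, since a deletion that removes a primer site looks just like a failed PCR.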